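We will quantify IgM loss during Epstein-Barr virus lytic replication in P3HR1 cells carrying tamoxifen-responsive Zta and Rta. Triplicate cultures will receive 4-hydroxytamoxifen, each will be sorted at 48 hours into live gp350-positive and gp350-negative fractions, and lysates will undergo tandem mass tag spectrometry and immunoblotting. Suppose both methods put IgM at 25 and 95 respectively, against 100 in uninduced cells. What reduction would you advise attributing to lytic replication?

I first want to know what separates the gp350-positive cells from uninduced cells besides lytic replication. They have also experienced 4-hydroxytamoxifen, its solvent and activation of the engineered proteins, any of which might lower IgM. But the gp350-negative cells carry the same constructs, shared the same flask and passed through the same sorter, and they read 95. A general treatment effect would need to explain a 75-point fall, and it appears to explain about five at most.

Would that effect really be equal in both fractions? Zta and Rta may be more active in the positive cells, so I can't separate their direct effects from later viral events. They are the virus's own lytic initiators, though, so this mainly concerns which stage removes IgM. Some negative cells may also be in early or abortive lytic cycle, but their closeness to 100 leaves little room for that to matter.

I also wonder about normalisation, since viral proteins add to the total protein in lytic cells. For dilution alone to give this result, protein per cell would have to rise nearly fourfold, which is implausible. Sorting live cells makes leakage from dying cells an equally poor explanation.

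I would attribute a reduction of about 74% to lytic replication, calculated as 1 minus 25/95, using the gp350-negative fraction as the matched control. That is roughly 3.8-fold less IgM in gp350-positive cells at 48 hours, in close agreement with the 75% reduction against uninduced cells.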